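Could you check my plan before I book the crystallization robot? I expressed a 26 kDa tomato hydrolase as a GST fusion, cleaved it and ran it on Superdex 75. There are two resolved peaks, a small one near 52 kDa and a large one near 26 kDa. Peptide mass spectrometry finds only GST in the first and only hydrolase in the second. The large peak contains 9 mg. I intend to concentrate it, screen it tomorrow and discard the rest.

Go ahead with the large peak.

A small peak at twice the expected mass deserves attention when it is a dimer of your own protein, exchanging slowly with the monomer. Such a dimer can become plentiful after a few days in the cold and may be the only form that crystallizes. That would justify ageing some stock, separating it again and screening both forms fresh. Your early peak, however, contains only GST, which normally forms a dimer of about 52 kDa. It is leftover tag, and nothing here points to a second state of the hydrolase.

Pool the central fractions of the main peak, leaving out the leading edge where GST could trail into it. The two proteins will be hard to distinguish on a gel, so pass the pool over glutathione resin if you are concerned about carryover. Concentrate to around 10 mg/mL if solubility permits, spin out any particles and set your usual screens. Flash-freeze what remains in small aliquots for optimization, and keep tomorrow's slot on the robot.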